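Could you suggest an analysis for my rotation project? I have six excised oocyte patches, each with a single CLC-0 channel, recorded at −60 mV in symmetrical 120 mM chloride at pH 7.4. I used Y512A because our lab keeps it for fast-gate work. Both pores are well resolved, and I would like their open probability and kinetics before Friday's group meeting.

Your traces arise from two independent fast gates and one slow gate that silences both pores. Simultaneous fast closures last around 10 ms. Y512A also makes frequent slow closures, some shorter than 200 ms, which pass for fast ones and make the pores seem reluctant to open. I would treat each patch as follows.

1. View a 5 Hz copy to see the inactivation, then idealize a separate 100 Hz copy.
2. Extract τ₀ from the initial line of the cumulative zero-current dwell plot on semilog axes.
3. Most importantly, erase all zero-current events above 5τ₀, near 50 ms, from both time totals T and transition counts N. Removing only obvious gaps is insufficient.
4. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening as (N₀₁ + N₁₂)/(2T₀ + T₁), and closing as (N₂₁ + N₁₀)/(2T₂ + T₁).
5. Confirm that opening matches N₁₂/T₁, and test cutoffs from 4τ₀ to 10τ₀, since five is a rule of thumb.

On Friday, show the fraction of time removed and propose C212S as a considerably cleaner background.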